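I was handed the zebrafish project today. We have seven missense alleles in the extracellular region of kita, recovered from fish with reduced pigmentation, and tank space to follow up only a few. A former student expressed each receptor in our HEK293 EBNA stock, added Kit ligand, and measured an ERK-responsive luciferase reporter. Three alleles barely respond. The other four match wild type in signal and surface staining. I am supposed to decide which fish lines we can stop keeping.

My first impulse is to drop those four, but all I know is that they work in cells we use because they make protein well. A production line can hide a receptor defect, perhaps by folding a marginal protein that a pigment cell could not. The staining is no independent comfort, since it came from the same cells.

So I need a melanocyte-lineage host and an unrelated non-production line, perhaps fish fibroblasts. Each gets wild type, empty vector, harmless polymorphisms, a binding mutant and, if I can find one, a mild folding mutant. If that last control looks healthy, I cannot trust normal results from that host. The three unresponsive alleles do not vouch for HEK293 EBNA, because severe defects can show up where subtle ones are missed.

I will match constructs, reporter and timing, repeat the staining, correct for transfection, and compute (allele − empty vector)/(wild type − empty vector) per host. Only alleles within the harmless range in both count as normal.

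The evidence for such masking is slim, and I don't know whether it affects Kit. Running HEK293 EBNA alongside will tell me for these alleles. Meanwhile, the fish stay.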